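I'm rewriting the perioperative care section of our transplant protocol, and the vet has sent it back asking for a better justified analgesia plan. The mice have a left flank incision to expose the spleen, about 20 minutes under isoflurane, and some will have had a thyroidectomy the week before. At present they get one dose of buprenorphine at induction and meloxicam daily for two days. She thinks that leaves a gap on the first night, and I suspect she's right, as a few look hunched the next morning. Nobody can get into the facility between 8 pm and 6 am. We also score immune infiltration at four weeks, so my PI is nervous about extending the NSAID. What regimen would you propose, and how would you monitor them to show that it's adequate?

Your vet is right, since standard buprenorphine lasts only about 4 to 6 hours in mice. I'd switch to an extended-release formulation, add a local block and leave the NSAID course unchanged.

- Give Ethiqa XR at 3.25 mg/kg subcutaneously, or polymer buprenorphine ER at 1 mg/kg, about an hour before surgery, for 48 to 72 hours of cover.
- Infiltrate the incision line with 0.25% bupivacaine, diluted to give up to 2 mg/kg.
- Give meloxicam at 5 mg/kg subcutaneously before surgery and at 24 and 48 hours. This is unlikely to affect infiltration at four weeks, but treat all groups identically.

If extended-release is unavailable, inject 0.1 mg/kg buprenorphine before surgery, at 7:30 pm and at 6 am, and bridge the night with medicated gel, having introduced plain gel beforehand.

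Operate in the morning and provide warmed saline, heat and wet food. Thyroidectomized mice chill easily, and hunching with tremor warrants a calcium check.

Score grimace, posture, activity and wound at baseline, 4 hours, 7:30 pm and 6 am, then twice daily through day three, with daily weights and nest scores. Agree rescue criteria, such as persistent hunching or a mean grimace score of 1 or more, and a 15% weight loss trigger for veterinary review. Blinded 6 am scores from the first six mice will show whether the gap has closed.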